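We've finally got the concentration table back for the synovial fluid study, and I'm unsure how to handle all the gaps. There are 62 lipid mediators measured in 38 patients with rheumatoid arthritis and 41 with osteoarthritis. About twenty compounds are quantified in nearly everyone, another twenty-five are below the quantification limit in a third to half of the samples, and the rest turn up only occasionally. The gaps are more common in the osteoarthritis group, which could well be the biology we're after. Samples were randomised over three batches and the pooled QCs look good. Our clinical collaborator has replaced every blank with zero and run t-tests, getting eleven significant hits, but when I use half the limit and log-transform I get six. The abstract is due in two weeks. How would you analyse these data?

I'd treat the gaps as left-censored values, since both substitutions can distort the results. Agree on this plan before rerunning anything:

1. For the 45 or so commonly quantified compounds, fit Tobit regression to log concentrations (survreg in R, Gaussian distribution), censoring at each batch's quantification limit. Include diagnosis, batch, age and sex.

2. For the occasional compounds, compare the proportions quantified using Fisher's exact test.

3. Apply Benjamini-Hochberg correction across all 62 tests.

4. Cross-check with Wilcoxon tests, tying everything below each compound's highest limit. This is also a sound fallback if time runs short.

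First confirm that no blanks represent failed measurements. In the abstract, lead with findings supported by both methods, giving fold changes, confidence intervals and the percentage quantified per group, which captures the osteoarthritis pattern.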